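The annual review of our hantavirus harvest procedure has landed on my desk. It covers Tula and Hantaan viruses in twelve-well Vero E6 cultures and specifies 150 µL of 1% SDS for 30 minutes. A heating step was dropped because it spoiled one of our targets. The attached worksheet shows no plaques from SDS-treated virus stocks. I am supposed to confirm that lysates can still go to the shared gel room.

The worksheet describes free virus, but what we carry out is lysed cells. Those can remain infectious after this exact detergent exposure, however thoroughly dissolved they look. I will pause transfers and tell the biosafety officer today.

Since heat is ruled out, I will try 0.5% NP-40 for 30 minutes. It is the better prospect despite being milder, but the evidence is too narrow to borrow, and Triton is no substitute.

For each virus, I need replicate infected wells at peak cell density, treated with our smallest volume of complete buffer. I will remove the reagent by two cycles of dilution and 100-kDa ultrafiltration. Saline-treated infected wells go through the same handling to show that virus is recoverable. Processed uninfected lysate gets a small virus spike to reveal any inhibition by leftover micelles.

Everything then spends at least 7–9 days on fresh cells, preferably with further passages, before I test supernatants by immunostained plaque assay. Healthy-looking cells prove nothing. I will seek approval only if both controls grow and all treated replicates stay negative.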